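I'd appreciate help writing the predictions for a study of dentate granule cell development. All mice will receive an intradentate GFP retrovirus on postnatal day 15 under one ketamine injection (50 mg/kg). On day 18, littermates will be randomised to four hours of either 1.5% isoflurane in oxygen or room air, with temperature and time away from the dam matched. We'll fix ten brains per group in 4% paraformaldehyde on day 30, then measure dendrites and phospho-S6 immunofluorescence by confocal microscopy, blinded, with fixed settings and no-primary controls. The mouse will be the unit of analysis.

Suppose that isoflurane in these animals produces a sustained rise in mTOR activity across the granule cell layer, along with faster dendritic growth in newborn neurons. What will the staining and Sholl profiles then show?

S6 is phosphorylated downstream of mTORC1, so a sustained rise in activity should still be visible on day 30. The retrovirus labels cells dividing around day 15, making the GFP-positive neurons about two weeks old at fixation. Their dendrites are still extending through the molecular layer then, so faster growth will appear as a larger arbor.

Ketamine can itself activate mTOR, which raises the question of whether the surgery could blur the comparison. However, the signalling response to a single dose generally fades within hours to about a day, and yours comes three days before exposure and fifteen before fixation. Both groups also receive it before randomisation, so any lingering effect is part of their shared baseline. To hide the isoflurane effect, it would have to hold the pathway near its ceiling for two weeks, which is implausible for one 50 mg/kg injection.

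You can therefore predict brighter phospho-S6 staining across the granule cell layer in isoflurane-exposed mice, with more cells above a fixed threshold, including GFP-negative neighbours of the labelled neurons. Air controls should show lower, patchy staining, and no-primary sections only background. Averaged per mouse, the isoflurane Sholl curve should lie above the control curve, particularly at intermediate and distal radii, and probably extend farther from the soma, with a larger area under the curve and greater total dendritic length.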